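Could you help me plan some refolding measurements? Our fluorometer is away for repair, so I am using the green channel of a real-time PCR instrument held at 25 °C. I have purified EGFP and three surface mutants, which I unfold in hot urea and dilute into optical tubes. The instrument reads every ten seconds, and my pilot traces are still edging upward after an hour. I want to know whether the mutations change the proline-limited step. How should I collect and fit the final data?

Fluorescence recovery can include chromophore maturation even when you have never deliberately reduced the protein. Some purified molecules are apparently misfolded and immature, and refolding lets them finish. Expect roughly 10–20% of GFP recovery to arrive this way, near 0.02 min⁻¹. Your proline-limited step should be nearer 0.15 min⁻¹, so assigning the tail to it would be about eightfold wrong. Omitting the tail's term should also bias that rate downward.

1. Prepare paired tubes of every variant in 8 M urea and 1 mM DTT, adding 5 mM dithionite to one. Hold both at 95 °C for 10 minutes.

2. Dilute 100-fold into the same aerated buffer, without dithionite, at 25 °C. Leave air above the liquid and include native protein to correct for bleaching.

3. Start reading immediately, noting the delay. Keep your ten-second interval initially, and cover about five maturation half-times, which means over three hours at 0.018 min⁻¹.

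4. Obtain each variant's maturation rate from its dithionite trace using F = A[1 − exp(−kmat·t)]. EGFP's value cannot stand in for the mutants.

5. Describe the partner trace with F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] + A3[1 − exp(−k3·t)]. Let k3 float, and retain its term only if the data warrant it. Where kmat approaches k2, hold k3 at kmat and treat the amplitudes cautiously.

6. Assign the third phase to maturation when a freely fitted k3 agrees with kmat within error. Otherwise, investigate aggregation or trapped intermediates.

7. After a match, answer your question by comparing k2 and A2/(A1 + A2) among variants. Give A1/(A1 + A2) as the fast fraction and A3/(A1 + A2 + A3) as the maturation share. Say whether your yield includes A3, which inflates it.

Matching rates are indirect evidence, although stronger when they track across variants that mature at different speeds. Oxygen removal should suppress the tail, and intact mass spectrometry may show immature species 2 or 20 Da heavier.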